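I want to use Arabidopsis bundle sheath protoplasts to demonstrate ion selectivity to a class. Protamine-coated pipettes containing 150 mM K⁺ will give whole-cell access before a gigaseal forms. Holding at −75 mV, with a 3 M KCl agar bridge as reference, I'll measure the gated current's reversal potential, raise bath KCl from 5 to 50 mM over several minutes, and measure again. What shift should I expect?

Changing chloride would offset a bare reference wire, but your agar bridge takes care of that. I'm more concerned about the time between readings. A paired measurement needs its subject to survive the interval, and conditions that are harmless for a second aren't necessarily harmless for minutes.

Your interval is spent at −75 mV, in a cell that opened before sealing. Arabidopsis leaf protoplasts treated this way often develop an inward current that keeps increasing until they are lost. Nobody has established why, and the evidence comes from a single laboratory. You may therefore get no second reading, and the class could mistake the swelling current for a response to the added K⁺. In a stable cell, expect a positive shift, though perhaps only a third of the roughly 58 mV Nernst prediction.

To give yourself that stable cell, replace the negative hold with a 0 mV command before the pipette touches. Although K⁺ channels remain open, the current usually falls and levels off within ten minutes. Confirm input resistance and access with small steps, then take your first reading. Go back to 0 mV for 20–30 seconds between sweeps, and stay there throughout the bath exchange.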